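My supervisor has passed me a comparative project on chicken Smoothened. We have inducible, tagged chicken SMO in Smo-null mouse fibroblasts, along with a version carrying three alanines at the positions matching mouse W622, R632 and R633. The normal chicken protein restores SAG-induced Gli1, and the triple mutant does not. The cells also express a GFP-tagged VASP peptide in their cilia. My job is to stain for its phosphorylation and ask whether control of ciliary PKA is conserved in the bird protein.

I need two separate predictions. Gli1 should stay off in the triple mutant, but phospho-VASP may well be low, because the mouse counterpart still suppresses this reporter. If I expected null-like staining, I could be off by the whole rescue effect and mistake conserved behavior for a species difference.

The choice of lines therefore matters most. I will compare null, wild-type and triple-mutant cells with the chicken equivalent of A635S, collecting RNA for Gli1 alongside every stain. That serine is intended to turn the pseudosubstrate into a real PKA substrate, and it should weaken suppression without necessarily abolishing it. I will also tune induction for equal ciliary SMO, because too much could mask a modest defect.

Next come the treatments. My starting point is 24 hours in 100 nM SAG and then 15 minutes in 100 nM forskolin. I will titrate forskolin to the middle of its response range and make sure that inhibiting PKA with H89 prevents the response.

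For quantification, I will segment GFP-positive cilia in sum projections and dilate the masks by roughly ten pixels. Each channel's corrected value is its ciliary mean minus its ring mean. I will divide corrected phospho-VASP by corrected GFP and compare one average per biological replicate.

Should suppression remain, I will ask whether it needs Gαi/o by adding pertussis toxin at 100 ng/mL for 16 hours. Loss of suppression through ciliary SSTR3 will tell me that the treatment worked.

If staining and transcription disagree, I will present both. Weak staining cannot demonstrate intact PKA binding or pathway activation, and it tells me nothing about PKA elsewhere in the cell. Varying SAG might reveal a partial defect, though that is unproven.

The mouse evidence is thin and inconsistent across labs, and it may not extend to endogenous expression. I will run the mouse constructs too, to check the pattern myself.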